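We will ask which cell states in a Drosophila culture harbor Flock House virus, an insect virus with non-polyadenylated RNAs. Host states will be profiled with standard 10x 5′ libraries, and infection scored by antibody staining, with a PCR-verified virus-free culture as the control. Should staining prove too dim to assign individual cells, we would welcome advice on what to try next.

Hidden infection of the control is a familiar worry with fly lines, but your PCR covers that.

I notice that one of your assays is given no role in detection, presumably because the target lacks its capture sequence. Priming is not always confined to the intended site, so data collected for one class of molecule can contain another. Your oligo-dT libraries might already link viral RNA to host state, and passing over them would cost you a new assay.

The precedent comes from LCMV and Pichinde vectors. Their RNAs also lack tails, yet the unaltered 5′ kit detects them in about a third of human monocytes after a day in culture, simply with vector genes added to the reference. Internal priming is only a suggested cause, so I cannot promise the same for your virus.

Make the first fallback a pilot realignment of one infected library and the control, ideally at 30,000 reads per cell or more. Append the viral coding sequences to the fly reference as annotated genes. Usable signal should exceed the empty-droplet background and be absent from the control. Reserve virus-specific primers for poor signal in a culture that RT-PCR confirms is infected.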